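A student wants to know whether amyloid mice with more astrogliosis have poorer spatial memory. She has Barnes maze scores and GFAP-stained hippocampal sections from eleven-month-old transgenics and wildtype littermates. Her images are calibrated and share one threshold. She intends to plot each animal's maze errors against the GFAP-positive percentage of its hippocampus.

**1. Why might her plot mislead?**

The percentage adds GFAP gained near plaques to GFAP possibly lost elsewhere. A mouse with strong focal gliosis can rank beneath a wildtype, obscuring or inverting a relationship with memory.

**2. What should she calculate?**

She needs total and clustered coverage. She runs Analyze Particles on her existing masks, retaining objects of any shape from 1400 µm² upward, with no watershed or hole filling. That starting size, meant for 40 µm sections at 10×, should be tuned to reject most single cells and fixed beforehand. Each coverage equals 100 × Σ GFAP area / Σ region area across a mouse's sections, using the unfiltered and filtered masks respectively. She reports both for the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, then relates them to errors, accounting for genotype, litter and multiple tests.

**3. Should she expect the measures to diverge?**

She should not assume so, because published results are mixed and most show total coverage increasing. She should compare both with her wildtypes, inspect overlays and vary the settings slightly.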